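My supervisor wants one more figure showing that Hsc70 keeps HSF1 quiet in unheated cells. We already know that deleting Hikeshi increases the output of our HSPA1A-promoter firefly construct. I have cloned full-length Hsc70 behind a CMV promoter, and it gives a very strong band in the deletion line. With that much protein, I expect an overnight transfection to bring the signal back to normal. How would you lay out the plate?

Each reading reflects both how fast luciferase is made and how long it stays active. Hsc70 can reduce the first by restraining HSF1 in the nucleus, and may extend the second in the cytoplasm. Without Hikeshi, your strong band is mostly cytoplasmic protein, so expect more light.

Build the plate around a titration of Hsc70 with a classical nuclear localization signal, letting importin-α/β deliver it. Alongside, place matching doses of your current construct and an export-tagged one, plus a Hikeshi add-back. Stain for each construct's location.

Duplicate that layout with the same firefly enzyme on a constitutive promoter, and divide the first plate by the second. Also test constitutive nuclear and cytoplasmic luciferase with 25 μg/ml cycloheximide for two hours, asking whether chaperone raises the treated-to-untreated ratio. These checks matter because the brightening is known from only one knockout cell type, and enzyme protection remains a hypothesis.

For the figure, pair falling light with falling DNAJB1 and HSPH1 mRNA, using HSF1 knockdown to validate those targets.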